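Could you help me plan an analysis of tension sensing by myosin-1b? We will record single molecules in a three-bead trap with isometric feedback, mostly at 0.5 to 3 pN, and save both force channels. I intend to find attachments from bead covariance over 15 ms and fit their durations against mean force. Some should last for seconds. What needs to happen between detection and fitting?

First make sure that long attachments haven't been cut into pieces. Brief covariance rises can be scored as detachments under feedback. The evidence is an incidental observation with human β-cardiac heavy meromyosin on one setup, so test whether it applies to your motor.

1. Before filtering, collect all gaps under 30 ms, which is twice your window.
2. Plot their motor-bead force over that of unmistakable detachments at matching loads. Use neighboring unbound stretches to define baseline scatter. Close to zero load, this comparison cannot decide anything.
3. Where force persists longer than after true release, merge across gaps that are under 30 ms and never reach baseline. This is an unvalidated starting rule, so adjust the limit to your own relaxation and rebinding times. Merging true rebindings inflates lifetimes.
4. Now remove events under 30 ms and measure force, taking baseline after the final release. A baseline read inside a false gap is still under load.
5. Fit with and without merging, and state the fraction merged.

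Use the merged events if force persists through the gaps. Keep the original calls if the gaps relax normally or barely change the fit.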